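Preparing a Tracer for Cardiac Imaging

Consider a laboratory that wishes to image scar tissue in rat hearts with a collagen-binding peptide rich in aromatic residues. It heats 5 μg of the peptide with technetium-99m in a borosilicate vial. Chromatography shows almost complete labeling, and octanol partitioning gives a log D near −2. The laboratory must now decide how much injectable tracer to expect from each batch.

Until withdrawal has been measured, the prudent expectation is less than one fifth of the starting activity. A complex that is hydrophilic overall can still adhere to glass through its hydrophobic regions. Chromatography sees only what remains dissolved, and estimates from generic surface capacities may predict half the true loss or less. Evidence for the size of this loss is limited, so each peptide needs its own measurement.

Label 5, 15 and 30 μg in silanized vials under the intended conditions, alongside an untreated vial. Assay both the withdrawn solution and the emptied container. Recovery is the decay-corrected withdrawn activity divided by the starting activity, and the usable amount is starting activity × recovery × radiochemical purity × decay factor.

Extra peptide lowers molar activity (MBq per nmol), but it need not weaken the image. Tumor uptake can peak at an intermediate value, although the best range for cardiac scar must be found by biodistribution. Select a mass that is recovered reproducibly within that range, and verify it at full scale.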